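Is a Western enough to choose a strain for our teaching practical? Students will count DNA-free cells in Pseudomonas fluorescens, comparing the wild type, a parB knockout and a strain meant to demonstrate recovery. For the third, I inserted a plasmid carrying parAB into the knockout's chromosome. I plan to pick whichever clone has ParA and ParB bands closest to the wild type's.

Best answer: A Western averages over many cells, hiding small imbalances and mistimed expression. In P. aeruginosa parB mutants, an integrant can have convincing bands yet still shed anucleate cells and move poorly. Make your recovery strain by completing allelic exchange. Use a sacB construct, select the second crossover, and verify by PCR and sequencing that only the wild-type locus remains. Then count at least 5,000 cells per strain under matched conditions. The warning rests on one allele in another species, so include your integrant to check whether it applies.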